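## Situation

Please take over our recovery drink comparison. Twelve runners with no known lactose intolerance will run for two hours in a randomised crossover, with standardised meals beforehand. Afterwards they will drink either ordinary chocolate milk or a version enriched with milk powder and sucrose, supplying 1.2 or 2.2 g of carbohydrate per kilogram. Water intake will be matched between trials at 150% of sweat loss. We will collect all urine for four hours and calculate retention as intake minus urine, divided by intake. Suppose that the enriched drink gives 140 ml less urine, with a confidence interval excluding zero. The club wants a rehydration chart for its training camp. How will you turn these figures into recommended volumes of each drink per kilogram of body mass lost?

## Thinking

The tempting calculation is to divide each litre lost by the retention fraction, which would give a smaller volume for the enriched drink. Before doing that, I need the 140 ml to represent water that your runners actually gained.

Unequal intake or differences between runners are unlikely explanations, because you match water and use a randomised crossover. Continued sweating and breathing losses should also be similar between trials. But intake minus urine works as a measure for dilute drinks because they are absorbed quickly and almost nothing leaves through the bowel. Your enriched drink may meet neither condition.

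For a 70 kg runner, it supplies 154 g of carbohydrate rather than 84 g, along with extra milk solids. That slows stomach emptying and can draw water into the intestine. The powder also adds lactose to an already substantial dose, and having no known intolerance does not guarantee that someone can digest that much at once, especially after a long run. Water held in the gut or passed in stool reduces urine, so your formula scores it as retained.

Extra sodium, protein and glycogen storage could produce real retention, so I would not assume that the difference is false. Its size does not let us choose, though. With two litres of sweat lost and three drunk, 140 ml is under five per cent of intake, and one loose stool could account for it. The confidence interval supports less urine without locating the missing water. Weighing would not settle this either, since gut contents count as body mass.

I am therefore fairly confident that these figures cannot justify different volumes. When you run the trial, record stool weight and gut symptoms through the next morning, because diarrhoea could erase the apparent benefit and matter at camp. I would give the club the same conventional figure for both drinks, about 1.5 litres of total fluid per kilogram lost, spread over several hours. The milk serving counts towards that total, with water making up the rest alongside normal salted food.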